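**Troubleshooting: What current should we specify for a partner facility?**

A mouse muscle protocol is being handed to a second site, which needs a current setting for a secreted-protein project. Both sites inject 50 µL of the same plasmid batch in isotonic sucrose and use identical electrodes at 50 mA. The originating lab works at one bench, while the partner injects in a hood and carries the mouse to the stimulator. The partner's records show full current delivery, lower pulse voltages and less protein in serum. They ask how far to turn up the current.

**Likely cause.** The trip from the hood probably uses up the benefit of the carrier. Fresh sucrose roughly halves local conductance, nearly doubling the field at a given current. Living muscle reverses much of this in a minute. By five minutes, expect a field near that in uninjected tissue, or possibly weaker. Matching the milliamps therefore does not match the treatment, and a current raised to suit slow transfers could be excessive after a quick one.

**Remedy.** Remove the wait before changing the setting.

1. Convert both sites' records to conductance using G = I/V. Higher conductance at the partner site fits this explanation, particularly if the baselines agree.
2. Bring the stimulator to the hood and, ideally, attach the electrodes to the needle.
3. Obtain a baseline in uninjected muscle with the actual pulse settings. A saline injection is unsuitable because it increases conductance.
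4. Enable the output before injecting, with capacity for about twice the baseline voltage.
5. Deliver the bolus, center the electrodes in it and trigger straight away. Record the interval and make it the same at both sites, since a single minute can sacrifice around half the expression.
6. Estimate the relative field as G_baseline/G_pulse. If it does not exceed one, credit the carrier with nothing and look for a remaining lag, misplaced electrodes or escaping fluid.
7. Have the partner measure conductance and expression in separate muscles pulsed at zero, one and five minutes. The expected time course has little evidence behind it, and electrode interface effects make conductance an imperfect guide to field.

**Setting to specify.** If prompt pulsing brings the sites into agreement, retain 50 mA. If transport is unavoidable, fix its duration and start from I = V_target × G_delay. Here, V_target is the originating lab's pulse voltage and G_delay is the conductance measured after transport. Confirm expression and tissue condition before adopting that current.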